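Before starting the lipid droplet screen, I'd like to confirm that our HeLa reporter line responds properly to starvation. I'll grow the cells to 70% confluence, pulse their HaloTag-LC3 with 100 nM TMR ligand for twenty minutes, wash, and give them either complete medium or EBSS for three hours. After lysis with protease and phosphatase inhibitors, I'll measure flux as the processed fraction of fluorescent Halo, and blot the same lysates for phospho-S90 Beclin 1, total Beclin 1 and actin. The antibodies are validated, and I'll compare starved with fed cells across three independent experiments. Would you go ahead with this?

The Halo processing assay depends on ligand-bound Halo resisting lysosomal digestion after the attached LC3 is degraded, so that a fluorescent fragment accumulates in proportion to delivery. That requires functioning, acidic lysosomes and a labeled pool established before treatment. HeLa cells pulsed for twenty minutes, washed and moved into EBSS fit those requirements well, and three hours should give a measurable increase over fed cells.

Starvation does suppress protein synthesis, but reporter made after the wash is unlabeled and has little bearing on your fluorescent ratio. Expressing processed Halo as a fraction of total fluorescence also largely cancels differences in loading and expression. You don't need bafilomycin to interpret the result, as you would with LC3-II abundance, because the fragment itself records lysosomal processing. Cleavage after lysis is unlikely to matter with protease inhibitors present, and it would not readily explain a consistent difference between fed and starved samples. At 70% confluence, crowding should not raise basal autophagy enough to hide the response.

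The Beclin 1 blot is somewhat less predictable. I would expect S90 phosphorylation to rise, but it is a snapshot of signaling, whereas the Halo fragment accumulates over the whole incubation, so the two need not change by similar amounts. Phosphatase inhibitors, validated antibodies and total Beclin 1 cover the obvious technical problems. A weak phosphorylation change alongside clear processing would therefore not disqualify the line. Lipid droplets could complicate the later screen, but they don't affect whether this test answers your present question.

Yes, I would go ahead as written. If the processed Halo fraction is consistently higher in EBSS across your three experiments, you can treat the line as starvation-responsive and start the screen.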